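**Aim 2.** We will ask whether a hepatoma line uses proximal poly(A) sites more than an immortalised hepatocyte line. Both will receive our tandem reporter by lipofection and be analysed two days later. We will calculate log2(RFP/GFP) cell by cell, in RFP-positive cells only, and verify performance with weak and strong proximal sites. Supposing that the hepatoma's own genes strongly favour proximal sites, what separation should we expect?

**Review.** Most readers will worry that the harder-to-transfect line will have its signal diluted by empty cells, but your RFP gate excludes those.

My concern is that a newly introduced copy of a gene is being used to estimate how two hosts treat their resident genes. An indicator of this sort may follow changes in its own sequence faithfully, yet report only a fraction of the difference between hosts. Your weak and strong sites test the first ability, whereas the aim depends on the second. I would therefore be prepared for a modest separation, or none that is convincing, even if your supposition is correct. You might then reject a true hypothesis. I can't give a figure, because the evidence covers too few lines to supply a correction factor.

Please revise the delivery. Transient transfection can flatten between-line differences in poly(A)-site choice, while piggyBac integration of the same reporter can restore the pattern seen in endogenous genes. Why it does so is unresolved. Budget about two weeks for selecting three independent, doxycycline-inducible pools per construct in each line, including a construct with no proximal site for normalisation. Induce both lines together and measure at about 48 hours. If you are right, the hepatoma pools should give the higher corrected value, and a multigene RT-qPCR panel should point the same way.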